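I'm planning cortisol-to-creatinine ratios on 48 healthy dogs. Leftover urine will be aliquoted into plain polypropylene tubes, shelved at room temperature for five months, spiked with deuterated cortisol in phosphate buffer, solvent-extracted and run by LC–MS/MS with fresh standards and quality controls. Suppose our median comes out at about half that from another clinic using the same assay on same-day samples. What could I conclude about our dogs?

Urinary cortisol methods are built around fresh, briefly refrigerated or frozen urine. They rely on the cortisol present at extraction being what the dog excreted. Cortisol's reputation for stability comes from those conditions, and it does not extend to unpreserved liquid urine kept at room temperature for five months.

Leftover urine is generally not sterile. Bacteria can grow within days, splitting urea and making the sample alkaline. Microbes can reduce cortisol or cleave its side chain, which is also vulnerable to oxidation and alkaline breakdown. The products no longer register as cortisol by LC–MS/MS. Halving the concentration over 150 days requires a loss of only about 0.5% per day, which is entirely plausible, and some tubes could lose much more. The deuterated standard is added after storage, so it corrects only subsequent losses. Fresh standards and quality controls would pass regardless.

The denominator is also vulnerable. Creatinine can be degraded by bacteria or converted to creatine, which would raise the ratio if it is measured after storage, as could release of cortisol from conjugates. These changes vary between tubes and cannot be trusted to cancel the loss or permit a single correction factor. Real clinic differences, such as home versus hospital collection, could also be twofold, but would be inseparable from storage effects.

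Nothing could be concluded about these dogs having lower cortisol. The likeliest explanation for the halved median is deterioration on the shelf, and the values should not be used for a reference interval. Aliquots should instead be frozen on the day of collection, ideally at −80 °C or otherwise at −20 °C, and thawed once, or assayed the same day, with collection conditions matched to the other clinic. Any samples already shelved for months should be replaced.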